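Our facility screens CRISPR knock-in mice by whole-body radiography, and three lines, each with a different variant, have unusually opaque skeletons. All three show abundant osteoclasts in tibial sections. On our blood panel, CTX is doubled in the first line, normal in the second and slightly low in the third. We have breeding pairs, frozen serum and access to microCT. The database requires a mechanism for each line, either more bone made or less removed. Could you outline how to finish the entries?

Measure resorption directly in all three lines, including the one with doubled CTX. Mice whose osteoclasts barely work can have two to three times normal CTX, probably because their enlarged bone surface carries so many cells. Dividing by serum TRAcP 5b is an unproven correction, since a trafficking defect can reduce TRAP secretion as well.

1. Examine the marrow cavities by microCT. Wherever bone fills them, use spleen precursors for both mutants and littermates.
2. Take about six mice per genotype. Harvest early, as severe mutants may die by three to four weeks.
3. Before testing mutants, use wild-type variability to fix the lowest mutant/wild-type ratio you would accept as normal.
4. Seed one million splenocytes per well in mineral-coated 24-well plates with 25 ng/ml M-CSF and 50 ng/ml RANKL. Grow for seven days, feeding every other day.
5. Because coatings report only mineral dissolution, also run longer cultures on bone slices and measure CTX in their medium for collagen digestion.
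6. Count multinucleated TRAP-positive cells in parallel wells. Poor osteoclast formation indicates a differentiation problem.
7. Strip assay wells with 10% bleach, measure resorbed area, and divide by each mouse's osteoclast count.
8. Calculate the mutant/wild-type ratio and its confidence interval.

If osteoclasts form and the whole interval is below your margin, enter defective resorption regardless of the blood panel. If it spans the margin, add mice. If it is above the margin on bone, the cells are intrinsically functional, though conditions in the animal could still hinder them. Enter increased formation only with positive evidence, such as a higher rate by calcein labeling.

Rudimentary ruffled borders, weak acridine orange signal or genetic rescue would corroborate a defect. Should you find thick osteoid or cupped metaphyses, check serum calcium, parathyroid hormone and gastric pH for superimposed rickets, which an osteoclast-specific knockout can separate from the osteoclast defect.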